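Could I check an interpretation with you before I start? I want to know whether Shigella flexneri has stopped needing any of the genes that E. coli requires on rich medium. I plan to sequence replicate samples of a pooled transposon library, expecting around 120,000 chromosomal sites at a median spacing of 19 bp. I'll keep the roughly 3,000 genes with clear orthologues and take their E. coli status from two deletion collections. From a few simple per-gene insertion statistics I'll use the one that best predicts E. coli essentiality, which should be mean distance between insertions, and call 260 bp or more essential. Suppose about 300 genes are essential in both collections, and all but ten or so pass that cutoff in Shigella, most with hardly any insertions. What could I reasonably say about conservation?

Let's start with what we are calibrating against. Choosing the metric on E. coli labels could manufacture agreement, but picking among a few related statistics across 3,000 genes gives little freedom, and it cannot erase insertions. At this density, a dispensable 1 kb gene should carry roughly 25 sites. Genes with hardly any would look essential under any sensible metric.

Next, we are comparing pooled insertion mutants with isolated deletions. A mutant can vanish from our pool because it grows slowly or disrupts an essential downstream gene. That error doesn't cancel, since it favours apparent conservation. It could hide a few changes, but overturning the picture would require many formerly essential genes to be both dispensable and almost insertion-free, which is unlikely.

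The exceptions can mislead in the other direction. Very short genes may be unable to reach 260 bp spacing, and essential genes can tolerate insertions at their ends or in dispensable domains.

We could reasonably say that essentiality is strongly conserved, with about 97% of these genes also appearing essential, or nearly so, in Shigella under these conditions. The ten or so exceptions are candidates, and probably overstate the true losses. We should inspect their insertion maps and attempt clean deletions before calling any dispensable.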